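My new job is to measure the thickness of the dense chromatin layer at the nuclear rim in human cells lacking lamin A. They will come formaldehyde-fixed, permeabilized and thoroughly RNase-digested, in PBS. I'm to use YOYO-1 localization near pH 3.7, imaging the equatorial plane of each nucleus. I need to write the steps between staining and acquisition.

The dye also binds RNA, which could blur the rim, but the digestion takes care of that. The open issue is that I must alter the medium around a structure whose size I want. Fixed things can still deform when that happens, especially, it seems, if it happens quickly.

Simply pipetting on acid would cost my nuclei something like 40% of their volume in ten minutes, even at very low salt. That is an observation without an explanation, and mutant cells might respond more or less strongly. I could end up blaming lamin loss for a thin layer.

I'll bring the pH down over hours, for much less distortion and better localizations. Washed cells get sealed in just-mixed PBS with 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose. I'll wait three to five hours, reading pH from a twin sample, and use a far-red label to compare confocal volumes of the same nuclei before and afterward.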